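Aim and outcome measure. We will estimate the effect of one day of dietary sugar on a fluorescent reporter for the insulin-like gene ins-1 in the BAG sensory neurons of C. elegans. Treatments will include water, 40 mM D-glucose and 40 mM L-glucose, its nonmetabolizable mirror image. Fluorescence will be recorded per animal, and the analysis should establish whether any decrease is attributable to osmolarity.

Include a concurrent 40 mM sorbitol arm, and contrast each glucose with both water and sorbitol, reporting confidence intervals. At this dose and duration, both glucoses reduce the worm's BAG reporter, whereas the sugar alcohol sorbitol does not. Relying on L-glucose as the sole osmotic control would therefore misclassify the decrease.

Conclusions will rest on these direct contrasts, since a nonsignificant sorbitol effect establishes little. Where L-glucose differs from both references, we will not subtract it as background and will estimate the nonosmotic effect as D-glucose minus sorbitol.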